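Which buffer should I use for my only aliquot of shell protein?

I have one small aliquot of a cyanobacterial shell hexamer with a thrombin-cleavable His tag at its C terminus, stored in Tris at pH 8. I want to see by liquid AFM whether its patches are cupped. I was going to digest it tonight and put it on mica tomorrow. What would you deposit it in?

Leave the tag on and exchange into MES or phosphate at pH 6.5, without magnesium. The histidines then carry enough charge to grip mica, and the linker probably lets the patch cup above the surface. Digested protein may not stick at all, and forcing it down with magnesium and heavier loading can give misleadingly flat sheets.

Apply 50–100 ng, allow up to an hour, and take cross-sections through separate islands. If the surface stays bare, drop half a pH unit. Some proteins stay flat anyway, and cupping on mica does not prove cupping in cells.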